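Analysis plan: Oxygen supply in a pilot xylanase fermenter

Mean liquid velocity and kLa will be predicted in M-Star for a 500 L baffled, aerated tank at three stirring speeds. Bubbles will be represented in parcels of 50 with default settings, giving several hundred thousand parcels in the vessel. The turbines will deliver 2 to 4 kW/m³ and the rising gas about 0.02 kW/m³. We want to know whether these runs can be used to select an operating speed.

Grouping bubbles needs particular care where the gas supplies much of the liquid's motion. A parcel of N bubbles transmits N^n times a single bubble's force, and M-Star's default third-law coupling exponent is n = 0.5. In a pilot airlift, parcels of this size lose about half the circulation speed with little sign of it in kLa. Reproducing individual tracking there calls for n = 1 and small parcels.

In this tank, the turbines supply at least a hundred times as much power as the gas, even at the lowest speed. The flow is dominated by the impellers, and parcel size has little effect on such flow provided enough parcels are tracked. The planned count is ample for that purpose, so no additional runs will be spent on the exponent.

We will retain the default coupling and apply our ordinary convergence checks. Velocity and kLa will be averaged after each run has settled, and we will select the lowest stirring speed that meets the culture's mixing and oxygen requirements.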